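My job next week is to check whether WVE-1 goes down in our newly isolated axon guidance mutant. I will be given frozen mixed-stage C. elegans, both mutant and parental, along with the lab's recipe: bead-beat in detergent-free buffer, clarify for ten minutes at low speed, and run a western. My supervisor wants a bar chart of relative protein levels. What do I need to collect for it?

I need a sample from before that clarifying step. Even 1,000 rpm can pellet much of the WVE-1, and the share depends on genotype, so a faint supernatant band could just mean that I discarded more. I will save uncleared homogenate from both strains, spin the rest, and resuspend each pellet to match its supernatant's volume. I will blot equal volumes and check that the two fractions add up to the equivalent input. The bar chart will use the normalized uncleared signals, and I will call WVE-1 reduced only if those fall.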